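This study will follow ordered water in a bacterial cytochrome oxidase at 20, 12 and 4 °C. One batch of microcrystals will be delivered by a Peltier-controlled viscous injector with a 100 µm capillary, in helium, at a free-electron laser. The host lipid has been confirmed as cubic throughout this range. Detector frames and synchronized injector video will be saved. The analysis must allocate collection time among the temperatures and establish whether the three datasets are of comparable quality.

The primary measure of yield will be indexed frames per collected frame. Ranking temperatures by the percentage of hits indexed would mislead, because a colder, stiffer extrudate can broaden and accumulate under the pulses rather than shear away. The extended path may bring around twice as many hits and more usable frames, even as multiple-crystal shots depress that percentage.

Stream thickness will therefore be measured at every temperature, from at least fifty video frames taken during exposure. Each mean will be divided by the 20 °C mean to give r. With λ = −ln(1 − H) from the 20 °C hit fraction, the provisional hit forecast will be 1 − exp(−rλ). Because prior evidence is narrow and does not cover this injector, pilot yields will determine the final time allocation.

For each observed H, indexing will be compared with the single-crystal expectation, −(1 − H)ln(1 − H)/H. A large shortfall will prompt checks for spurious hits and crystal damage. Unindexed hits will be searched for multiple lattices, and runs showing sharp lipid or ice rings will be handled separately.

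Quality will be judged from resolution and signal-to-noise in equally sized subsets.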